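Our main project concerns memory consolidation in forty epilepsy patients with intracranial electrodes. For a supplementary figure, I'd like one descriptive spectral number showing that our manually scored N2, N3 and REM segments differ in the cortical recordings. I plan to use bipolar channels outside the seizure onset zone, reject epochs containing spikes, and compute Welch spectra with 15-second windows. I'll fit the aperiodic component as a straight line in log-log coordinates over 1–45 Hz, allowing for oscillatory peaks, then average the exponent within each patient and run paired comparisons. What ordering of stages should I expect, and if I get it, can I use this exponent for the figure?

A straight line over 1–45 Hz measures the overall tilt of the spectrum, essentially how much slow activity there is relative to fast. N3 has abundant slow activity, N2 less, and REM little, with relatively more fast power. I therefore expect the largest exponent in N3, then N2, then REM, with N2 and N3 probably closest. I recall REM coming out steepest in narrower fits around 30–45 Hz, but that is a different measurement and my decision doesn't depend on it.

What else could tilt the line? Interictal spikes and their slow waves increase in non-REM sleep and could mimic this ordering, but I am rejecting those epochs and excluding the onset zone. Muscle and eye activity vary by stage, though bipolar intracranial derivations suppress most of it, and REM atonia would if anything work against the expected ordering. Electrode placement differs between patients, but paired comparisons of patient averages handle that without treating channels as independent. Fifteen-second windows give ample resolution at 1 Hz, and allowing for peaks limits the pull of spindles.

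The more substantial possibility is that intracranial spectra bend. A knee that shifts between stages, or slow-wave power at the lower edge of the fit, can change my fitted exponent while the true high-frequency slope stays the same. That would matter if I were claiming a change in scale-free dynamics or in the balance of excitation and inhibition. But I only want to show that the scored segments differ in the cortical recordings, and a shifted knee or stronger slow waves is just such a difference. Likewise, overlap with the slow-wave criteria used in scoring is harmless for a descriptive figure.

If I get N3 above N2 above REM, I see little risk that the number misrepresents the point. I'll use it as planned, describing it in the legend as the exponent of a straight-line fit over 1–45 Hz.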